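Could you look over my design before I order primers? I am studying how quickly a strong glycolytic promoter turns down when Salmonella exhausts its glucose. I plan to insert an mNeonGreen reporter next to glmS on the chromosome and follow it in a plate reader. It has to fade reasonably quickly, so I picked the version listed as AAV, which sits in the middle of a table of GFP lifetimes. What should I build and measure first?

Order primers for ASV, plus an untagged control at the same site. Build AAV only as an extra.

Those lifetimes mostly describe GFP made from plasmids. One chromosomal copy supplies much less protein, and AAV can leave nothing detectable, probably because degradation outruns maturation. Your strong promoter is no guarantee against that. Also, mNeonGreen is particularly tag-sensitive, with AAV acting about as fast as LVA. ASV should leave you a little over half your signal and halve in about an hour.

That has not been everyone's experience, so validate the strain before relying on it. Make sure the host has ClpXP, and check that both reporters rise above the nonfluorescent parent. If the cells are sensitive to chloramphenicol and spectinomycin, add both and take readings at ten-minute intervals for three hours. Remove background, divide by optical density, and plot tagged over untagged fluorescence. The time at which that ratio halves is your working half-life.

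Do this before and just after glucose runs out. Finally, confirm that the reporter tracks a shutoff you have established by RT-qPCR.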